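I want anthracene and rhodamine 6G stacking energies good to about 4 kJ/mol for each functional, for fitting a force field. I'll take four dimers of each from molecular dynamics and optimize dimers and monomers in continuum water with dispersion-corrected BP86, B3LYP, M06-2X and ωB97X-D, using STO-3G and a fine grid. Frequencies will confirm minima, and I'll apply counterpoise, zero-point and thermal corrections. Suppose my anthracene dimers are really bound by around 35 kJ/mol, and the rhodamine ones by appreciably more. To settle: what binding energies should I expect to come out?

The binding energy starts in the interaction between two diffuse π clouds about 3.5 Å apart, so the first question is how much of it the basis can represent. A triple-zeta basis with polarization would usually leave only a few kJ/mol of error. STO-3G, however, is a minimal basis: its three Gaussians form one fixed function per orbital. It has poor density tails and very little polarizability, so it misrepresents charge penetration, induction and exchange repulsion. The added dispersion term survives because it depends essentially on geometry, but M06-2X obtains most of its stacking attraction through the density and loses much of it.

During optimization, each monomer borrows its partner's functions, creating artificial attraction that tends to shorten the stack. Counterpoise then removes that attraction, plausibly 10 kJ/mol or more, at a geometry that is no longer optimal. It cannot restore the physical attraction that was missing. Frequencies only confirm minima on the flawed surface, and neither a fine grid nor four starting structures addresses this shared error.

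The last step can also change the quantity reported. Zero-point and enthalpy corrections typically remove several kJ/mol, while including gas-like association entropy removes roughly 40–60. Force-field potential energies should be fitted to electronic energies with matching solvent treatment.

The corrected results will most likely be substantially underbound and dependent on the functional. As a rough estimate, anthracene may give 10–25 kJ/mol instead of 35, with M06-2X possibly near zero. Rhodamine will probably be underbound too, and poorly described polarization between its cations makes even the ranking unsafe. Any agreement within 4 kJ/mol would be accidental. The structures should be reoptimized with at least def2-SVP, followed by counterpoise-corrected def2-TZVP or def2-TZVPD energies, with one anthracene dimer checked at quadruple-zeta level before fitting.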